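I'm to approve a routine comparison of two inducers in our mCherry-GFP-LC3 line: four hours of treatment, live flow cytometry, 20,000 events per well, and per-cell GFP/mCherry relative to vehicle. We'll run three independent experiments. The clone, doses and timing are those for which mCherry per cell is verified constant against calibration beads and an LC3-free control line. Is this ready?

The result is a quotient, so I need to know whether treatment moves its bottom half. A sinking reference disguises a loss. In lipid analysis, knocking down the enzymes that make PIP2 can also lower the precursor used to normalise it, hiding PIP2 depletion.

Here that would require lysosomes to deplete mCherry while GFP is being quenched, cancelling flux from the ratio. This happens in some labs' hands and not others, so it needs checking for each line and treatment. Our verification already covers exactly that, with this clone at these doses and this time.

With red steady, the ratio follows GFP loss and reduces expression noise. I'll approve the plan as written.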